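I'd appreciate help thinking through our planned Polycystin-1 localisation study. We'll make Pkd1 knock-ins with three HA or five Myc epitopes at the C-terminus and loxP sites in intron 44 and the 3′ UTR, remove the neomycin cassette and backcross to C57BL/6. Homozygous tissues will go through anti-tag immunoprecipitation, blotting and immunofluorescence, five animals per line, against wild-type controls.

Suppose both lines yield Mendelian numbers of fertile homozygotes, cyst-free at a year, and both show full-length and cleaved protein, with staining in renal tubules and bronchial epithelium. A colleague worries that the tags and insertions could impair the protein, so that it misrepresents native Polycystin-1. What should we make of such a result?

Epitope tagging works most simply on abundant proteins that remain in one piece and have a dispensable terminus. Polycystin-1 is scarce and cleaved, and its cytoplasmic tail binds Polycystin-2 and contributes to trafficking. Your colleague's concern is therefore reasonable in advance, and the loxP sites could also affect splicing or transcript stability.

However, your result would test that concern directly. In homozygotes, all Polycystin-1 comes from the modified allele. Loss of function kills embryos, while substantially reduced dosage or failed cleavage causes cystic disease. An impairment large enough to grossly misplace the protein should therefore show itself, yet you would have Mendelian survival, fertility, normal-looking cleavage and no cysts at a year. A modest reduction could escape notice, since mice with one functional copy are largely healthy, but that would hardly change which tissues express it. Agreement between two different tags also argues against an epitope-specific artefact, although the lines share the insertion position and loxP sites.

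The other issue is what the tag follows. After cleavage at the GPS site, it marks the C-terminal fragment as well as uncleaved protein, so it cannot independently track the large extracellular fragment. This matters for claims about shed protein, but little for identifying the expressing epithelia. Low abundance makes background staining relevant too, and your wild-type tissues are the right control because they lack only the engineered changes.

Provided those controls are negative, I would conclude that both tagged alleles are functional and are credible reporters of native Polycystin-1, which is expressed in renal tubules and bronchial epithelium and occurs in full-length and cleaved forms. Subtle changes in abundance or trafficking remain possible, but nothing in this result suggests them, and they are no reason to distrust the localisation.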